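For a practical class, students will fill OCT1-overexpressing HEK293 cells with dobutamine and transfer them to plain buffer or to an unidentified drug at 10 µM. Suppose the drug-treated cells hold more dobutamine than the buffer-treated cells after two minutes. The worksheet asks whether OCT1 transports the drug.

1. The usual approach accepts only faster release as evidence of transport, so why does it fall short? Substrates can also slow release. Sumatriptan roughly doubles dobutamine retention in these cells, probably by inhibiting export.

2. How can students tell whether the slowing needs OCT1? They should load expressing and empty-vector cells similarly and measure dobutamine in cells and buffer at 0 and 2 minutes, with and without drug. Slowing only in expressing cells indicates that it does.

3. What belongs on the worksheet? They should write "unresolved" and next measure the drug's own uptake in both lines.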